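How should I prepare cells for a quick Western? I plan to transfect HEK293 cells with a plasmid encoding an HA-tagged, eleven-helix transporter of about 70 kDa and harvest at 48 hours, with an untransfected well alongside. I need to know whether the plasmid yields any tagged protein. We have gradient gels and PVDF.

Any blot involves denaturing the molecule before seeing it, and that can produce forms that the cell never held. With many-helix proteins, hot SDS can create a strong aggregate band about 25% above the monomer. It resembles a glycoform, while the real glycosylated monomer runs below prediction.

That misleads only when you ask what each band is. You are asking whether tagged protein exists, and an aggregate of it answers that as well as a monomer does.

Use the ordinary method. Lyse directly in reducing sample buffer with 2% SDS, shear the DNA, warm at 65°C for ten minutes and load equal amounts. Count HA signal at any position as expression, provided that the untransfected lane lacks it.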